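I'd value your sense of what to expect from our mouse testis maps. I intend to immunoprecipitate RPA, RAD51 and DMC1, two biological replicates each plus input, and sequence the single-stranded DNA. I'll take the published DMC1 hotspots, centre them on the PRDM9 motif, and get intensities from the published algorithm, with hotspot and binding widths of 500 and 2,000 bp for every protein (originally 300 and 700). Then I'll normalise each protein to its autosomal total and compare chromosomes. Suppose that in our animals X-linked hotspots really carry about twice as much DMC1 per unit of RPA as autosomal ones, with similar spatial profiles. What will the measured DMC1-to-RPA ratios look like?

Fixation, shearing, antibodies, beads and single-strand enrichment each alter recovery, but any factor that is uniform for a given protein disappears on normalising to its autosomal total. The single copy of the X also cancels in a ratio of two proteins. To erase the difference, crosslinking or epitope masking in the sex body would have to halve DMC1 recovery relative to RPA specifically there. That is unlikely when both are recovered from sheared chromatin at the same sites with similar profiles.

The wider windows could admit more nonspecific DNA or signal from neighbouring hotspots. However, hotspots typically lie tens of kilobases or more apart, so overlap should be uncommon, and a 2,000 bp binding width suits resection tracts of roughly 1–2 kb. Similar spatial profiles mean that each protein's captured fraction should be about the same on the X and autosomes. Residual background would have to rival the true signal to flatten the contrast substantially, which is plausible at weak hotspots but unlikely for chromosome totals dominated by strong ones.

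The measured DMC1-to-RPA ratios should therefore cluster near 1 for the autosomes and lie near 2 for the X, outside the pseudoautosomal region. These values express enrichment relative to autosomes, rather than absolute numbers of molecules.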